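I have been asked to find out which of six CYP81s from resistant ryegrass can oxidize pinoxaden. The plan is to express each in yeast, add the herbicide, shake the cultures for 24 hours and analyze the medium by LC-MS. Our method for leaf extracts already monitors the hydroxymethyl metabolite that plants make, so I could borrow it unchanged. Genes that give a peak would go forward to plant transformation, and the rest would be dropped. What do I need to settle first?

The leaf method could make me discard the very genes I want. After a day in yeast, wheat and Echinochloa CYP81s that oxidize pinoxaden give the carboxylic acid, and the alcohol is undetectable in the medium. The acid is therefore my best bet for ryegrass too.

Allowing for loss of the ester, I need [M+H]+ 347.160 for the acid, along with 333.181 for the alcohol and 331.165 for the aldehyde. To learn what our strain makes, I will sample at about 3 and 24 hours beside an empty-vector culture. Acid that depends on the P450 counts as turnover once fragmentation or a standard confirms it, even if the alcohol trace is flat.

A blank culture will still need a microsomal assay at the same dose, since each format misses some activities that the other reveals. Turnover of chlorotoluron would show that an enzyme works, but would not validate a negative with pinoxaden.

I will add the acid and aldehyde to the method now, and drop a gene only when cells and microsomes both yield neither alcohol nor acid.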